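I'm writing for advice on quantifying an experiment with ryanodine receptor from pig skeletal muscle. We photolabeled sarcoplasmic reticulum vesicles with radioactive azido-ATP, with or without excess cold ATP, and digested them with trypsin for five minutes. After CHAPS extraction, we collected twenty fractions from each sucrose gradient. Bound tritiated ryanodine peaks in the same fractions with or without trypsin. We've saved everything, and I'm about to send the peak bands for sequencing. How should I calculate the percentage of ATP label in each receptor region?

Widen the sequencing beyond the peak, because your denominator must include any receptor pieces that left it. Ryanodine reports only on the material it binds. The digested channel can keep nearly its usual position while a large, strongly labeled fragment stays near the top. This behavior rests on slender evidence, so establish whether it happens in your preparation.

1. Take matched gradients of the undigested sample and the two digests. Run all twenty fractions and each pellet on gels, and image both protein and photolabel.

2. Sequence ATP-competable bands from the whole gradient, or identify them by mass spectrometry. Give this the most effort. The calcium pump also binds ATP, and receptor fragments can travel with it, so position and competition cannot tell them apart.

3. Photolabel and trypsinize some purified receptor and put it directly on a gel. Look for labeled bands that your peak lacks. These suggest shedding, though purification itself can alter the pattern.

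4. To compare labeling per unit mass, use the fractions containing each fragment and calculate (label/stain without cold ATP) − (label/stain with cold ATP).

5. To get your percentages, correct each band's competable signal for the proportion of the fraction loaded, sum over fractions and divide by the total for all receptor fragments. If shed regions carry a fraction f of that total, peak-only shares shrink by the factor (1 − f). For example, if f were 0.25, an apparent 60% would become 45%. Without f, you can describe only the peak's label.

6. Compare your total with the competable label in undigested receptor, and report any shortfall.

7. Build one map of labeled and unlabeled fragments, treating precursors and products as families. Unlabeled overlaps help narrow the regions, but boundaries based on mobility are rough.

Your percentages will partly reflect crosslinking efficiency, so avoid reading them as affinities or as evidence of separate ATP sites.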